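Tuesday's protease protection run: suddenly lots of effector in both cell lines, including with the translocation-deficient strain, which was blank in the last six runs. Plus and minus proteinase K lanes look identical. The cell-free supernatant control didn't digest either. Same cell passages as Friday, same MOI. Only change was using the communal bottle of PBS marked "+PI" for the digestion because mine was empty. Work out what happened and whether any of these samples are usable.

The "+PI" almost certainly means protease inhibitors, and a serine protease inhibitor such as AEBSF or PMSF blocked my proteinase K. The cell-free control is the giveaway, since nothing there should protect the effector. Undigested extracellular effector also explains the identical plus and minus lanes and the signal from the translocation-deficient strain, which still secretes.

None of Tuesday's samples can measure translocation. I can't redigest the lysates because lysis removed the protection, and subtracting the mutant signal won't work because strains may leave different amounts outside. The samples can still serve as positive controls for the tag, and the previous six runs stand.

Before infecting again, I'll do the following:

1. Ask whoever made the bottle what is in it. PMSF decays within hours in water, so an older bottle would point to a longer-lived inhibitor such as AEBSF.
2. Split effector-containing supernatant, free of added inhibitors, four ways: no enzyme, Tuesday's enzyme in fresh PBS, Tuesday's enzyme in communal PBS, and fresh enzyme in fresh PBS. BSA on a Coomassie gel is a quicker substitute.
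3. Digest under my usual conditions, stop with PMSF and boil immediately in sample buffer, because proteinase K stays active in SDS.

If Tuesday's enzyme works in fresh PBS but not the communal PBS, the bottle is responsible. If only fresh enzyme works, I'll replace the stock. If all three digests work, either the inhibitor has since decayed or I omitted or misdiluted the enzyme on Tuesday. If none works, I'll check the concentration and make sure the stop solution isn't going in early.

Then I'll repeat the infection with plain PBS and the same controls, accepting the run only if the supernatant digests and the protease-treated mutant lanes are blank. I'll also discard any enzyme diluted in the communal buffer, keep a dedicated digestion aliquot of PBS, and get that bottle labeled in full.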